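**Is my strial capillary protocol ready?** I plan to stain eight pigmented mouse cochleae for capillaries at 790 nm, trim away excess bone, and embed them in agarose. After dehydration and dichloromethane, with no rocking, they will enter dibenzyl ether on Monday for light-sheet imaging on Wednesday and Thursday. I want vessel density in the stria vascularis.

**Best answer.** People usually worry about surplus bone obstructing the light, but you are trimming that off.

The subtler issue is that stained tissue will sit in solvent before being read. If a specimen acquires its own glow while waiting, the detector counts that as label. In cochleae, dibenzyl ether does this to the stria at 647 and especially 790 nm, for unknown reasons, and the glow can outshine real staining.

However, it takes one to two weeks to appear, and your last sample will have spent only three days there. You are well inside the first week, when it isn't seen. Clear all eight together, keep the tubes still as planned, and image on your booked days.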